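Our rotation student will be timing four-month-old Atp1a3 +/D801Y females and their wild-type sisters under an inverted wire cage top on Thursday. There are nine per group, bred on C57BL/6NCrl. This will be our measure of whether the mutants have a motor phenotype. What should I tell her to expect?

Have her test those same females on a rod as well, because cage-top times should look similar despite a large deficit. Use a 3 mm metal rod, 36 inches long, between posts 24 inches above padding, for three trials of up to 60 seconds. Balance test order, allow rest and count reaching a post as success.

She should also score grid movement, hind paw hooking and tail wrapping, since those holds probably help the less mobile mutants stay on.

Expect much earlier mutant falls from the rod. That alone won't prove weakness, so have her report it as motor impairment.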